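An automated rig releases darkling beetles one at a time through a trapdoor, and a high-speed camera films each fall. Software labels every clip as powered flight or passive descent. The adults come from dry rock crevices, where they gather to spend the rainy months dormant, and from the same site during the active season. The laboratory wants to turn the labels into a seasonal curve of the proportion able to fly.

The trapdoor gives the same cue as a toss by hand, a sudden loss of footing, and dormant darkling beetles may ignore that cue while fully able to fly. A better camera cannot reveal a flight that was never attempted.

Consider how a clip comes to be labelled passive. Either the beetle cannot fly, or it can and does not try. If A is the proportion able to fly and q is the share of those that do not try, the expected passive fraction is (1 − A) + Aq. As q approaches one, this fraction approaches one for every value of A. A seasonal change in willingness can thus look exactly like complete loss of flight.

The test must therefore make q smaller. These beetles seek dry crevices, so wet footing should give them a reason to leave, and surrounding water should make flight the way to do it.

1. Aim the camera at an earthen tile in a plastic tray, with a gap between the tile and every wall.
2. Pour in water to half cover the tile, keeping the exposed top wet.
3. Pilot the tile and trapdoor on separate dormant groups. Flight in either proves ability. This check matters because the tile has only qualitative support, from a single species.
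4. Choose a recording length well beyond the slowest takeoff, and standardise it along with water depth and testing hour.
5. Film about 20 randomly collected adults, singly if independent observations are needed, since neighbours may set one another off.
6. Label each as flew, stayed or entered the water. Plot fliers over total tested each month until after arousal.

Read the curve as a minimum for takeoff ability, since q may still exceed zero. It does not measure endurance. If no beetle takes off, check the apparatus with active adults and try a different escape stimulus. Only dissection can justify saying that the muscles have degenerated.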